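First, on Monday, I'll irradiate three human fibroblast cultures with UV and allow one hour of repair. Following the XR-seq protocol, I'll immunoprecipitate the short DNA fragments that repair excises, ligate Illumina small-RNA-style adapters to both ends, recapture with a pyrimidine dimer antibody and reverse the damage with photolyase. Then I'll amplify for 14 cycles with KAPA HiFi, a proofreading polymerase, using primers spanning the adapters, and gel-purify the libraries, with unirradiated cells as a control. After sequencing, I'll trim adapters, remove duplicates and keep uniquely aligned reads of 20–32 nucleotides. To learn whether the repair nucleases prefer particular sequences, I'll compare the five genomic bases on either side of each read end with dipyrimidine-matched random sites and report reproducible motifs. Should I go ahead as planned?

The read ends have to record where the nucleases cut, so I care most about anything that selects or moves those ends. The dimer antibody enriches particular dipyrimidines, and the lesion sits only about five to eight bases from the 3′ end. That could colour the window, but dipyrimidine matching at the corresponding position largely accounts for it.

Ligation is harder to dismiss. Joining efficiency depends on a fragment's terminal bases and how it pairs with the adapters, so favoured ends become overrepresented. Random genomic sites never undergo ligation, and unirradiated cells supply almost no excised fragments, so neither reveals this bias. All three cultures would share it, making a false motif perfectly reproducible.

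The bases outside each read seem safer, since the ligase never sees them. However, KAPA HiFi's proofreading exonuclease can also trim unprotected primers, removing mismatched 3′ bases and helping them extend from partial matches within inserts or contaminating DNA. The matching genomic bases then become part of the apparent adapter and are trimmed away. After alignment, they reappear just outside the read, looking like a cleavage preference. Size selection and unique alignment would retain some such products, although I am unsure how common they would be after 14 cycles.

Cellular exonucleases also shorten excised fragments during the hour of repair. Reads near 20 nucleotides are therefore likely to have lost an original end, and their motifs could reflect where degradation pauses.

I would amend the plan, because I am fairly confident that it cannot separate incision preferences from these artefacts. Carry a synthetic, dimer-containing pool of fixed length with randomized flanks through the same ligation, amplification and trimming, and use it to identify end bias and adapter-related shortening. Then restrict the main analysis to full-length products of roughly 26–30 nucleotides. A motif that exceeds the synthetic pool's bias and does not resemble the adjoining adapter would be credible evidence of nuclease preference.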